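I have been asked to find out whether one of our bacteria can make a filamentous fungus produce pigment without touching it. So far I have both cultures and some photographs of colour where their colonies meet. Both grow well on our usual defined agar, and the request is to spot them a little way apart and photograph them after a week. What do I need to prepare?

Above all, I need a sparse fungus. Our usual agar would give thick growth that might barely colour, perhaps because too many cells share the inducer, and I could wrongly conclude that contact is required. I will pour buffered salts agar without added carbon or nitrogen, cut two 15 mm wells, and fill and inoculate each with one partner's medium and spores. Then I will watch the thin hyphae facing the bacterium for colour before contact. This approach rests on one pairing, so I must check that my fungus, plated alone, spreads and stays uncoloured.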